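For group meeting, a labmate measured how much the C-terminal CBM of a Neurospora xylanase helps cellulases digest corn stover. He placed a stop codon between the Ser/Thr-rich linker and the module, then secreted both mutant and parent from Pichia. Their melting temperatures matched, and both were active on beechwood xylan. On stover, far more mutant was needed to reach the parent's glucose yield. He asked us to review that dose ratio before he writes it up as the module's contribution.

Add a third protein, the catalytic domain with no linker, made in the same Pichia host. The present mutant still carries a glycosylated tail, which can make an enzyme worse on biomass than the bare domain. His ratio could therefore overstate the benefit severalfold. His quality checks cannot exclude this, because a stable enzyme that excels on isolated xylan can still suffer on stover.

To place the new stop codon, he should find the final catalytic helix in a model or homologous structure and keep a few residues after it, stopping before the Ser/Thr-rich region. Cutting too close may cost several degrees of thermal stability. He should then measure all three melting temperatures, digest well below the lowest, and lengthen the new construct if it is unstable in the assay.

Next, he should measure activity per mole on both xylan and stover. Loading must also be by moles, since matching activity units would give unequal amounts of enzyme. Each protein goes into a constant cellulase background across at least a hundredfold range, with closely spaced low doses. From those curves he can interpolate D, the dose giving a chosen glucose yield at a fixed time. He needs several target yields and uncertainty estimates, because small yield differences become large dose ratios near a plateau.

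The write-up should give D(bare)/D(parent) as the net benefit of CBM plus linker, and D(tailed)/D(bare) as the leftover linker's effect. His current number is their product. If the second ratio is about one, his controls agree. If it is clearly higher, he should headline the first and show both. Neither isolates the CBM perfectly, since a linker with a free end may behave differently.

Published experience is mixed, and some linkers are harmless or helpful. He should check his own at the solids loading he intends to use, as high solids can shrink CBM benefits.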